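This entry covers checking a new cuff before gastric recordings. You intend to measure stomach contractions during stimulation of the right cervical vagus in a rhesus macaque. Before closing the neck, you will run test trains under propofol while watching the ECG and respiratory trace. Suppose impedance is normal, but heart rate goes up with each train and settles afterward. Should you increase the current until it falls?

Inspect the cuff before changing the current. More current cannot tell you what is inside the coils, and neither can impedance.

On the left side in rhesus macaques, the sympathetic trunk usually lies alongside the vagus and merges with it in a minority of animals, so one cuff can hold both. Thin evidence suggests that enclosing presumed sympathetic tissue can raise heart rate. That might reflect sympathetic stimulation, or a vagal sensory reflex that varies with cuff position. The left-sided anatomy and responses are not established for the right, so examine this nerve directly.

1. Stop stimulation and remove the cuff. Free about 3 cm of vagus and trace the trunk from one end of the exposure to the other. Treat any stretch where you cannot follow it as a suspected merger.
2. Separate the trunk, which is the essential step. Ordinary microsurgical dissection suffices when it is distinct. Only merged nerves justify delicately opening the shared sheath, as this can injure fiber bundles.
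3. Reseat the cuff and check that the trunk is outside each coil. Bipolar helical cuffs of 2 mm inner diameter work on the left in animals of 8–12.5 kg.
4. With breathing spontaneous, apply 30-second biphasic trains at 30 Hz and 100 µs per phase. Rest at least 30 seconds between trains, and step up within 0.2–2 mA until breathing slows, watching the ECG throughout.
5. Record the response. For reference, left-sided stimulation under propofol roughly halves respiratory rate above about 1 mA and hardly alters heart rate.

To learn whether capture matters here, alternate a separable trunk inside and outside the cuff several times. Hold site, current and anesthetic depth constant, and look for a heart rate difference larger than reseating alone produces. Finish with the trunk outside, retest, and then proceed to the gastric recordings.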